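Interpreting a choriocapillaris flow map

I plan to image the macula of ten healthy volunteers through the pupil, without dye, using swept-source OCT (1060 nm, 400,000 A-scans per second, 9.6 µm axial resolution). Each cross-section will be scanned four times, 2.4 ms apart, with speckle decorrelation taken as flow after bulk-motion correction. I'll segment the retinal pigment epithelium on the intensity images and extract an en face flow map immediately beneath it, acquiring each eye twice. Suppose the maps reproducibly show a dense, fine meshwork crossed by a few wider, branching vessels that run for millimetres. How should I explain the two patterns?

Let's start with what decorrelation angiography relies on. It works most simply in the inner retina, where vessels lie in nearly transparent, stationary tissue, so a fluctuating voxel usually means blood moving at that depth. That assumes the light arrives undisturbed. Beneath the pigment epithelium, we are using light that has crossed the whole retinal circulation twice.

So we draw a retinal vessel above our slab. Its moving red cells change the amplitude and phase of the transmitted light between scans, and the bright pigment epithelium and tissue below then flicker even where nothing moves. Is that enough to matter? A vessel roughly 50 to 100 µm wide scatters strongly, and blood at roughly 10 mm/s moves 24 µm in 2.4 ms, several cell diameters. We should expect substantial false flow. Bulk-motion correction will not remove it, and it will reproduce on every acquisition.

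Could the wide vessels instead be deeper choroidal vessels admitted by faulty segmentation? We would need the slab to stray beyond a layer only about 10 to 20 µm thick. That can happen locally, but healthy pigment epithelium is easy to follow, and large choroidal vessels usually look dark beneath it. The macular choriocapillaris itself is a continuous capillary sheet, fed from below, without millimetre-long branching trunks.

We should also ask whether the mesh is projected from retinal capillaries. They contribute a little, but they are sparser and absent at the foveal centre, so they could not produce a dense mesh continuing through it.

We therefore read the meshwork as predominantly choriocapillaris flow, with individual capillaries near or below the lateral resolution, and the wide branching vessels as projection artefacts from the overlying retina. We can confirm this by overlaying the inner retinal angiogram from the same volume, where the branches should coincide, and then mask those tracks before quantifying choriocapillaris flow.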